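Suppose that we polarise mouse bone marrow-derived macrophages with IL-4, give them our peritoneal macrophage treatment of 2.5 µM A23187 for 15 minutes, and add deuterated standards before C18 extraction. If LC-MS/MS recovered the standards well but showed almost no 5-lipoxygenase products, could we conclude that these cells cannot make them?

Extraction loss is the obvious suspect, but good recovery of the standards would clear it.

Your negative would still rest on one condition tuned for a different responder, and a system pushed too gently looks just like one that cannot respond. The yeast complex CORVET, for instance, seems unable to link vesicles made for its relative HOPS, because it needs far more of one lipid.

Your peritoneal recipe could similarly make working enzymes look absent, so that conclusion would be unsafe.

Ionophore can be a poor trigger in polarised marrow-derived macrophages. Sterile-filtered Staphylococcus aureus-conditioned medium can yield substantially more products, including those of 5-lipoxygenase, for reasons not established. Experience differs between labs, so test it yourself. Apply a ready-made batch at 1% for 3 hours at 37 °C, with uninoculated broth controls, a cell-free blank and a viability check. A cell-dependent rise would show that the capacity was there.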